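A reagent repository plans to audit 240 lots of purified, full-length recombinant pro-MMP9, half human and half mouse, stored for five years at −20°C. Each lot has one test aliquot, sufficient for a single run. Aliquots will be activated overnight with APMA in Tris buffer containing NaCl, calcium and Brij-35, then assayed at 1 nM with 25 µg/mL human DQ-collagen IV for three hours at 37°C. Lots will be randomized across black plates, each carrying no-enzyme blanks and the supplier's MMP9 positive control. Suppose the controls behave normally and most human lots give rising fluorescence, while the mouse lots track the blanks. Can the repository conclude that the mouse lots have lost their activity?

Your controls would show that the substrate, buffer and reader work, and randomization makes a plate effect an implausible reason for a split by species. The active human lots would also show that five years at −20°C does not inevitably destroy MMP9, although the mouse protein could be less stable. What matters is whether a healthy mouse lot would have given a signal, and unless your supplier's control is mouse proenzyme taken through the same steps, nothing on the plate tests that.

The first place it could fail is activation. APMA starts a series of autolytic cleavages that can continue into inactive fragments, and the timing need not be the same for the two species. As I recall, mouse pro-MMP9 is usually given a much shorter activation than human, so an overnight incubation could destroy activity that had survived storage.

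Enzyme that comes through activation must then cut your substrate. MMP9 is an excellent gelatinase, but its activity on collagen IV is much weaker and depends on how far the collagen is denatured. You cannot assume that the mouse enzyme cleaves human collagen IV as well as its human counterpart does, and at 1 nM for three hours a slower enzyme could sit at the blank. Calcium and Brij-35 guard against destabilization and loss to the plastic, but do nothing about either problem. Indeed, uniform failure of 120 lots of one species would fit an assay mismatch at least as well as decay.

So no, you could not conclude that the mouse lots are inactive, and you would risk discarding good stock after spending its only test aliquots. Before thawing them, switch to DQ-gelatin, which both enzymes cleave readily, and use fresh mouse pro-MMP9 to establish the activation time and serve as a control on every plate.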